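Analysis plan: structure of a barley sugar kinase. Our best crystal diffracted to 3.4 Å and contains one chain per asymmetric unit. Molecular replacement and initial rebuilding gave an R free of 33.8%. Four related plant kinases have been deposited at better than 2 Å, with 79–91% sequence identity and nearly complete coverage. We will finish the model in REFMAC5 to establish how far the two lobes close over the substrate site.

All runs will specify MAKE HYDROGEN NO. Although riding hydrogens add no parameters, at this resolution they usually raise R free by about half a percentage point. X-ray weighting will remain automatic, because small fixed weights generally do worse.

We will rank the homologues by global plus local r.m.s.d. and generate ProSMART restraints. Each refinement will have two consecutive runs:

1. We will run 40 cycles with homologue restraints and no jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
2. The output will receive 20 cycles with only jelly-body restraints, at sigma 0.01, so that it can relax into our data.

We will try the nearest one, two and three homologues, the farthest one, two and three, and all four, plus backbone hydrogen-bond restraints and jelly-body restraints alone. The lowest Q = R free + c × (best MolProbity percentile − run's percentile) wins, where c is the R free range divided by the percentile range, or zero for identical percentiles.

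Because the hydrogen effect is unexplained and may depend on program version, one paired run will check it.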